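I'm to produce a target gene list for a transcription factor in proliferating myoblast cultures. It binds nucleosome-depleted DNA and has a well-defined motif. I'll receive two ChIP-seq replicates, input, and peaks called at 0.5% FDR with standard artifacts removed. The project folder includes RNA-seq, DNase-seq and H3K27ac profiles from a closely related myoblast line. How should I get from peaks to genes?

Everything downstream will inherit a list whose only credential is statistical. Beating a control by more than chance allows is a different thing from holding up in another assay, so I can't read 0.5% as my failure rate. I want separate evidence that each entry is plausible.

For this factor, that means the DNA should be open. Stringently called lists can still have a quarter or more of their peaks in closed regions, mainly distal ones, and these seldom validate. Nobody has established why. If I assigned them all, I'd overstate enhancer binding and pad the target list with bystanders.

So I'll keep only peaks whose best 250 bp directly overlaps a DNase-sensitive region, using the related line's map. The overlap should far exceed that of 1,000 size-matched random sets drawn from input read positions. I'll tally losses separately for distal peaks and those within 500 bp of a start site. The discarded set should be markedly poorer in the motif and H3K27ac, and if it isn't, I'll reconsider the map. Once those checks pass, I'll assign genes to the accessible peaks.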